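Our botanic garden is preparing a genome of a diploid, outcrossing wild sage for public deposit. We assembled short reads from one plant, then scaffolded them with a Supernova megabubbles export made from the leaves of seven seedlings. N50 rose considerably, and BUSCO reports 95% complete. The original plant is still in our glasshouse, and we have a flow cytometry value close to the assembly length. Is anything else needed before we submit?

The seven-seedling megabubbles guide is what catches my eye. That format writes out both haplotypes of phased regions, and scaffolding can turn them into separate loci. Split your 95% into single-copy and duplicated categories, because many or most of those genes may now appear twice. Matching flow cytometry cannot exclude this, since surplus alleles can make up for missing repeats.

Score both inputs with BUSCO too. If duplication arrived with the guide, make a new library from your glasshouse plant alone and choose one of its two pseudohap2 outputs. Simply re-exporting the seedling pool is an untested fix.

An outcrosser's pseudo-haplotype can remain noticeably redundant, so assess it before use. Record its duplicated BUSCO fraction, map the plant's reads to find half-coverage segments, and total the scaffolds of at least 250 bp against a k-mer estimate from that plant. Where these reveal allelic copies, run Purge Haplotigs, then reassess duplication and completeness. Plants have real duplicates too, so preserve those backed by read depth.

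Repeat the scaffolding with this guide, and submit once the final assembly passes the same checks.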